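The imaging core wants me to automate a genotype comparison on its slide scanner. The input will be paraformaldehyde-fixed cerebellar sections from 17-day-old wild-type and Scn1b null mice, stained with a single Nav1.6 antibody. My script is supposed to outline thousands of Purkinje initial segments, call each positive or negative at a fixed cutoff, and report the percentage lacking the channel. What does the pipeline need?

Thousands of calls will still describe only one stain. A null deficit in paraformaldehyde can go away with another protocol, and glyoxal with a suitable antibody labels almost all of these segments in either genotype.

What would my extra negatives be, then? My best guess is segments whose channel the stain has missed, perhaps through masking or poor antibody binding, perhaps because there is less to detect. A binary output would discard the brightness values I need to examine that.

I'll request both fixatives, each with at least three mice per genotype, and two antibodies, putting glyoxal with the new antibody first in the queue. Since ankyrin-G can clutter the granule layer, I'll locate segments by their Kv1.2-positive pinceaux throughout, after checking that both genotypes have them. Exposures will be unsaturated and matched between genotypes. The script will read coded files and export fraction and intensity per mouse.

I'll name the output column "not detected" and withhold any claim of loss unless a second protocol, labeling nearly all control segments, reproduces the deficit.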